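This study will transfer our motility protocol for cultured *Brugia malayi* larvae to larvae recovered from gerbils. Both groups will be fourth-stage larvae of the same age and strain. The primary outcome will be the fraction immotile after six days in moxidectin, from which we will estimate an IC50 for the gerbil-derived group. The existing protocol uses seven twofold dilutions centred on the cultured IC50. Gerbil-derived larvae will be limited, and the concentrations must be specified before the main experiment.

Reusing the existing dilutions would be the default, but in heartworm, host-reared larvae are over a hundredfold less sensitive to moxidectin. That may reflect frailty in culture or selection of hardy larvae by the host. Any shift in *Brugia* must be measured directly. We will first incubate a few larvae from both sources for six days with vehicle and 1, 10, 100 and 300 times the cultured IC50, excluding precipitating doses. The main series will be centred on 50% immotility in gerbil-derived larvae; failing that, we will report the IC50 as exceeding the highest usable concentration.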